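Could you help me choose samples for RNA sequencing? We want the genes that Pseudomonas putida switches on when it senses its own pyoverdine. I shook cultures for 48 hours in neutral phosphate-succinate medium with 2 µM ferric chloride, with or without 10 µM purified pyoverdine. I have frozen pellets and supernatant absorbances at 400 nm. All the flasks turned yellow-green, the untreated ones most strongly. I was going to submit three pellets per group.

Sequencing those pellets could label the very genes you want as repressed. Your untreated cells are evidently iron-limited and already making pyoverdine. The supplement delivers iron, so the contrast would largely reflect relief from starvation, which can mask or reverse induction.

Regrow the cultures with a control in which synthesis is off. Fresh ferrous sulfate at the same 2 µM can provide that for two shaken days, with no synthetic chelator, even though Fe(II) oxidizes in air.

1. Make iron-free, phosphate-buffered medium with 4 g/L succinic acid, pH 7, in acid-washed glassware.
2. Add pyoverdine at 0, 1 and 10 µM to triplicate flasks. It must precede the iron so that it can bind the metal before precipitation.
3. Dissolve 27.8 mg FeSO₄·7H₂O in 100 mL water, filter at 0.2 µm, and immediately add 2 mL per liter. Keep a parallel ferric chloride set.
4. Include flasks with only 1 µM ferrous sulfate. Binding is one-to-one, so this matches the iron left over at your lowest dose.
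5. Inoculate lightly, shake for two days at room temperature, and preserve cells for RNA.
6. Calculate net synthesis in µM as supernatant A400/0.019 minus the dose, using a 1 cm path.

Submit nothing until the untreated ferrous cultures grow with almost no pigment. Support for this baseline comes from one strain and medium, so you may need to titrate iron to the lowest concentration that represses yours.

If 1 µM pyoverdine raises synthesis while the leftover-iron flasks stay repressed, sequence that dose against the untreated 2 µM ferrous control, since simple iron sequestration is then unlikely. Ideally, add a foreign pyoverdine group to control for iron delivery, first confirming that it feeds a mutant lacking your strain's own pyoverdine receptor. Treat the resulting genes as candidates, because this design does not prove receptor signaling.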